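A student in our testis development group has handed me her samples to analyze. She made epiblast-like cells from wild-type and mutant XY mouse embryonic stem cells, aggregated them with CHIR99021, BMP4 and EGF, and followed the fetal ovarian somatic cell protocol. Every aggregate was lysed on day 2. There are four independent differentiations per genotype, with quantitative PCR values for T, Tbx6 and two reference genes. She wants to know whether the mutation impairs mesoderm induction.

An ovarian recipe in a testis project makes me pause. When these cultures are carried on to gonadal supporting cells, even XY lines come out with high Foxl2 and little Amh. Anyone wanting Sertoli-like cells must add 20 μM IWR1 on day 4, keeping BMP4 and FGF9 in the medium.

Her aggregates were lysed on day 2, however. The ovarian and Sertoli recipes are identical up to that point, so she would have collected the same material under either. The early CHIR99021 is the stimulus whose response she wants to measure. Her samples are suitable as they stand.

I will check amplification efficiencies and confirm that the reference genes are stable. For each sample, I will average technical replicates and subtract the mean reference Ct from the target Ct. Then I will compare these values between genotypes, treating each differentiation as one replicate and pairing those run together. I will report fold changes with confidence intervals. The conclusion will concern mesoderm induction on day 2, which is what she asked about.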